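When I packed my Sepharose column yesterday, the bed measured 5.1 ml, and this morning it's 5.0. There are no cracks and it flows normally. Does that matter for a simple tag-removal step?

No, that doesn't matter. A 2% drop is normal overnight settling for Sepharose and is about the size of the reading error anyway. With no cracks and normal flow, there's no reason to repack, and the same amount of resin is there, so its capacity hasn't changed.

If the column has a top adaptor and a small gap has opened, lower it until it just touches the bed, without trapping air. On a gravity column, simply keep the bed covered with buffer. Then equilibrate with about five column volumes (25 ml) and run your sample as planned.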